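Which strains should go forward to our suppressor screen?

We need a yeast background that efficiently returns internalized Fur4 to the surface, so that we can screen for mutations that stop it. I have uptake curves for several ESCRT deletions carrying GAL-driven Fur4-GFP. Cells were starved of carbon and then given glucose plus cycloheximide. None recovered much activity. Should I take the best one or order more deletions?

Most people would rank those curves and take the highest, but cycloheximide can flatten recovery even in vps37Δ, which otherwise recycles Fur4 efficiently. You could be ranking noise.

Retest before choosing. After galactose induction, limit synthesis with a 20-minute glucose chase, starve for an hour, and refeed without the inhibitor. Pick the background that regains the largest percentage of its pre-starvation uptake within 60 minutes and visibly restores surface GFP. Include vps37Δ as a positive control. Keep parallel drug-treated samples too, since the block may differ in your other deletions.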